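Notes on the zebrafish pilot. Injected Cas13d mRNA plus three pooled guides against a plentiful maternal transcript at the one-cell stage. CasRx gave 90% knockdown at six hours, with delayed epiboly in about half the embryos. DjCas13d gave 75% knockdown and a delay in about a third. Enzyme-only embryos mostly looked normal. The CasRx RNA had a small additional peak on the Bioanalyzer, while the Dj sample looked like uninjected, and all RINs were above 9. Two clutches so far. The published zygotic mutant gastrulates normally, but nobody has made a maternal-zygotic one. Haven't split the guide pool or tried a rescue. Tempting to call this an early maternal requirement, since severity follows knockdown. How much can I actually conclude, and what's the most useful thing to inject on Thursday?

I can conclude that the pool knocks down the transcript and delays epiboly, but not that there's a maternal requirement. Collateral damage would also track knockdown, and the extra CasRx peak suggests rRNA cleavage despite the RIN. Dj's clean trace doesn't make it the cleaner enzyme, since in mammalian cells it can disturb many mRNAs while leaving rRNA intact. That may not hold in embryos, so I'll check both enzymes for guide-dependent loss of untargeted GFP.

Thursday's most useful injection is a rescue, with these groups for each enzyme at the pilot dose:

- Enzyme and the pool get guide-resistant mRNA, starting at 50 and 150 pg. It needs recoded or absent guide sites so it can't act as a decoy or trigger more cleavage.
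- Enzyme and the pool get matched GFP mRNA as the comparison.
- Enzyme with non-targeting guides and the same GFP mRNA, rescue mRNA alone and uninjected siblings cover toxicity and overexpression. Dimmer GFP with the pool than with non-targeting guides points to collateral damage.

If the rescue mRNA isn't ready, I'll split the pool and add guides against a similarly abundant, dispensable transcript, or injected GFP mRNA, to test for collateral delay.

I'll score blind against time-matched siblings, aim for three clutches, and save six-hour RNA for target and GFP qPCR. Rescue with endogenous knockdown intact, plus two guides working separately, would make a strong case. Failed rescue would be ambiguous, and I'd then need maternal-zygotic embryos, so it's worth requesting the mutant now if homozygotes are fertile.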